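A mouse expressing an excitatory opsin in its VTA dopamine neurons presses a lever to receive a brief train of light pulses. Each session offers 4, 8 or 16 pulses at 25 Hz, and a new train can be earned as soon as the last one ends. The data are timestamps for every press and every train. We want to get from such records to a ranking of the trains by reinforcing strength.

These counts arise from a loop in which a press delivers a train and the train briefly invigorates pressing. As a simple model, let that effect last a time T, which grows with train strength, and let m be the shortest time the mouse needs to press again.

Whenever T exceeds m, the loop sustains itself at a rate near 1/m. T has dropped out, so all three trains can give the same ceiling rate.

Now disable the lever for a lockout L, longer than m, after train offset. The effect must bridge L, so pressing depends on T again. If T is around a second for strong trains, a 1 s lockout should leave 16 pulses high, 8 intermediate and 4 near floor. The procedure follows.

1. Train to stable rates with immediate re-arming, then remove cues, which can support pressing themselves.
2. Test one train per session in 10-minute blocks with L = 0, 1, 3, 10 and 0 s. Final recovery argues against fatigue.
3. Log unrewarded presses during trains and lockouts separately.
4. Square-root transform press counts from each block's last five minutes, and test the within-subject interaction of train length and lockout. Trains earned is less sensitive because the schedule caps it.
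5. Calculate that cap as 300/(D + L), where D = (pulses − 1)/frequency + pulse width, in seconds. Shorter trains are more available, so availability cannot explain their lower rates.
6. Confirm that longer trains still lead without presses made during stimulation.

The evidence is thin and labs differ. Waits of 3 s can suppress mice, yet rats can keep pressing on 20 s intervals. Pilot L, lengthening it if every train stays near baseline and shortening it if all collapse. Also pilot 5–10 presses per reward. High ratios can abolish responding, but moderate ones can separate frequencies in rats and might separate durations.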